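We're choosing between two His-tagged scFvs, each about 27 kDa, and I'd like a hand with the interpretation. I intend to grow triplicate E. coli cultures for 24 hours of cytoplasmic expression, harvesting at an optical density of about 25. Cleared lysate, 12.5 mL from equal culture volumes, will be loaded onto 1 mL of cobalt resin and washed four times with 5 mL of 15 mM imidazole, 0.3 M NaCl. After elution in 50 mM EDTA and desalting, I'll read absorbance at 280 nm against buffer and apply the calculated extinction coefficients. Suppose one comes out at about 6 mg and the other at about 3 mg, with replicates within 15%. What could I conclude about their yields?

The step I'd look at first is the EDTA, because it elutes by stripping cobalt off the resin. Your eluate will contain cobalt-EDTA, which can add ultraviolet absorbance that a buffer blank lacks. However, 3 mg of a typical scFv in a few millilitres gives an absorbance of roughly 1.5 to 2, and desalting should remove the great majority of this small complex, together with residual imidazole. The remainder is very unlikely to mimic milligrams of protein, and a similar background in both samples would slightly shrink the ratio.

Next is the resin, which could cap recovery. Cobalt resins hold roughly 5 to 15 mg per mL, so your 6 mg could be approaching the limit, particularly in dense lysate. The 15 mM imidazole washes could also remove some protein with a poorly exposed tag. To erase the difference, though, the poorer construct would have to lose half its material while the other lost almost none. That is unlikely with the same tag and similar size, and saturation would only understate the better one's lead. A gel of the flow-through and washes would show either loss.

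Finally, absorbance counts whatever survives purification, including host contaminants and misfolded scFv. Cobalt is fairly selective, and the salt and imidazole washes make 3 mg of extra contaminant improbable. Folding is less assured, since scFv disulfides form poorly in ordinary cytoplasm unless your strain supports oxidation. That affects how much is active, but barely changes the mass calculated from absorbance.

You could conclude that the first scFv gives about twice the purified soluble yield under these conditions, about 6 versus 3 mg from the same culture volume, a gap well beyond your replicate spread. Their similar masses make that about twofold in molar terms too. I'd favour the first on yield, and confirm monomer content and antigen binding before making the final choice.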